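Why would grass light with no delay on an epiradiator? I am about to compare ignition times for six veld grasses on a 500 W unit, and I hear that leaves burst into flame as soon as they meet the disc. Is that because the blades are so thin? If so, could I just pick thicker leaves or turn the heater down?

They do flame instantly on that disc, as seen informally, and that leaves nothing to compare. The cause isn't settled. Excessive heating is the likely explanation, but touching hot silica may itself set them off. Thinness is unproven as a cause, so don't rely on thicker blades, or on reduced power.

Suspending the leaves does work. Put 0.2 g of 2-cm pieces on 2-mm wire mesh 1 cm above the disc, at 370–400 °C when empty, with 0.1 m/s vertical airflow. Species then differ, taking roughly one to four seconds. Film at 25 frames per second and run all six that way.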